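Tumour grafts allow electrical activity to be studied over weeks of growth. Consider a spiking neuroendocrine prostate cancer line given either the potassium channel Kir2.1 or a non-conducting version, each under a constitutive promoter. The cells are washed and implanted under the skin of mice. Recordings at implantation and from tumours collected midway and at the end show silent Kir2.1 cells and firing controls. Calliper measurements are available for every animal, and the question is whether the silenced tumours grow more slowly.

Before interpreting a graft of silenced cells, establish whether the silence lasted. When cells are held in a reversible blocker for a day and then washed for implantation, they enter the animal newly released from inhibition. Compensation acquired during the block can then make them overactive, and tumour growth may exceed that of controls.

In this example, washing removes nothing that matters. The cells make the inhibitory channel continuously, and the recordings show that it still works as the tumours grow. With no release from inhibition, a standard growth analysis answers the question.

1. Convert each calliper reading to volume using V = length × width² / 2, where width is the shorter dimension.
2. Plot each animal's volumes against time. Check doubtful readings against the original records without reference to group.
3. Report the proportion of implants that formed tumours in each group, so that failures to establish remain visible.
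4. For measurable tumours, fit log volume against time, group and their interaction in a mixed model, allowing each mouse its own intercept and slope. Include the readings from animals that reached a humane endpoint early.
5. Inspect the residuals. If growth flattens at large sizes, allow for curvature in both groups.
6. Report the interaction, which estimates the difference in growth rate, with its confidence interval. Where growth is exponential, doubling time is ln(2) divided by the slope on the natural log scale.
7. Compare excised tumour weights with the last calliper volumes as a check on measurement.

A lower growth rate in the Kir2.1 group can be read directly as slower growth under sustained silencing. The non-conducting channel controls for transduction and expression of an extra membrane protein. Because Kir2.1 also makes the resting potential more negative, describe the intervention as hyperpolarisation with loss of firing.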